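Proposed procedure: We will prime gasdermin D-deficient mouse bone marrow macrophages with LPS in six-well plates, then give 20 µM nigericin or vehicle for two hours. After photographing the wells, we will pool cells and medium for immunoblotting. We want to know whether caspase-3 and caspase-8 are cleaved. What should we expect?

Comments: A stimulus can separate a process from its outward sign. Sugar can lower carbon dioxide release from soil organic matter, possibly without slowing its breakdown. Similarly, nigericin can make these macrophages look necrotic despite active apoptotic caspases, probably through osmotic swelling. Not every laboratory sees this, so a study of shape should check it against 5 mM ATP, timing caspase activity relative to membrane leakage.

That error requires a conclusion drawn from shape. Yours rests on protein fragments, which a swollen cell yields just as a shrunken one does. Expect cleavage of both caspases, whatever the photographs show.

1. Stimulate with nigericin as drafted.
2. Harvest at two hours.
3. Compare the cleaved bands with vehicle.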